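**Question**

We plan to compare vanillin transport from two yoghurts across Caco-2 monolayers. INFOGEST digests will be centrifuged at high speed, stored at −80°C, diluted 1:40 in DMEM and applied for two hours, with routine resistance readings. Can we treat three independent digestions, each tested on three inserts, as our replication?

**Best answer**

Replication cannot rescue a treatment that injures the cells reporting on it. Yeast given sorbitol with pheromone, for instance, can die and mimic a distinct signalling state.

Such injury needs a strong enough exposure. At 1:10, even enzyme-stripped 10 kDa filtrate can open Caco-2 barriers despite normal MTT viability, inflating transport. That strength generally needs 3 kDa filtration, and 1:5 depends on the food.

You are at 1:40, where high-speed centrifugation alone suffices, so go ahead. Tolerance varies between laboratories, and your routine resistance readings are the check: accept 80% of control or better. Use a different cell passage for each digestion, average its three inserts, and compare the yoghurts with n = 3.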